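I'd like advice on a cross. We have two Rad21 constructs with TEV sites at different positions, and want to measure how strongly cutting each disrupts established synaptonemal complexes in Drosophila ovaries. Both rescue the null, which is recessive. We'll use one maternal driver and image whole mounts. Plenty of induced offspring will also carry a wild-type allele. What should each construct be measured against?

Those plentiful offspring look like free controls, but something is being destroyed in them too. A comparator that leans the same way as the treatment leaves less difference to detect. Immunologists face this with a control DNA strand that, at high doses, suppresses the response their blocker is meant to suppress, making the blocker seem less potent.

A recessive null shows only that one allele can build a sound structure. It doesn't show that the structure survives having components cut out. Induced cleavable/+ oocytes can show around half the full advance in disassembly, so your weaker construct might appear to do nothing.

Measure each construct against siblings with the identical Rad21 genotype and no driver, which you'll get by keeping the driver heterozygous in the parent. Score the induced cleavable/+ offspring separately as partial-loss groups. Other groups' results are mixed, so give these their own driverless controls and check for a shift, aiming for 30 ovarioles per genotype.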